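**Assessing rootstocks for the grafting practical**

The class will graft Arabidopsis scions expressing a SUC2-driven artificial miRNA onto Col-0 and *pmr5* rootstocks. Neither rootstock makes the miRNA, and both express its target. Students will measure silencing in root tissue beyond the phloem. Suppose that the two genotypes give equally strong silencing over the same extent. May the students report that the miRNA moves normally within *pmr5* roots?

Yes, they may. Caution about SUC2 reporters applies to leaves, where *pmr5* and *pmr6* retain clear, though reduced, vein halos despite impaired cell-to-cell movement. A leaf screen therefore calls for a miRNA driven from the epidermal ATML1 promoter. Here both the measurement and the claim concern roots, and *pmr5* leaves the movement of miRNA and free GFP in roots unchanged. Follow the ordinary procedure.

1. Take all reporter scions from one homozygous SUC2 line at the same age. This gives both rootstock genotypes a comparable supply. ATML1 scions would be unsuitable because their artificial miRNA does not detectably cross grafts.

2. Graft additional non-transgenic scions onto each rootstock genotype. These establish the unsilenced target level after the same surgery.

3. Grow all combinations together, and exclude failed unions and scions that form adventitious roots. A poor union limits delivery, while a root growing from the scion carries the transgene and could contaminate the sample.

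4. Sample the same root zone at the same interval after grafting, using coded labels. Matching keeps developmental differences out of the comparison, and coding keeps expectations out of the scoring.

5. Divide the target signal under reporter scions by the mean signal under non-transgenic scions for that genotype. This gives the fraction remaining and allows for any difference in starting expression.

6. Compare that fraction, and the extent of the silenced region, across several independent grafts per genotype. Each graft counts as one replicate because unions vary in quality.

7. Name the organ in the conclusion, since that is what the class has measured. When silencing matches the Col-0 control, report normal miRNA movement in *pmr5* roots and complete the practical with the SUC2 line.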